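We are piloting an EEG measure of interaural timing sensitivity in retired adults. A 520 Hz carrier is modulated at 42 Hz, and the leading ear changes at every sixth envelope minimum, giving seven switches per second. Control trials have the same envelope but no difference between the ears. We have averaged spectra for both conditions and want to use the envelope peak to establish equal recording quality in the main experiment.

Move the modulation to 84 Hz, for the following reason. A nonsinusoidal response repeating seven times per second contains harmonics at 7k Hz, including 42 Hz. That harmonic, H, adds to the envelope response, A, at relative phase φ:

M = |A + H exp(iφ)| ≈ A + H cos φ, for small H.

Switching can therefore enlarge the measured amplitude M without any change in recording quality. By 84 Hz, H should have faded, leaving M ≈ A. Direct evidence for this explanation is lacking, so check that peaks at 77 and 91 Hz are negligible.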